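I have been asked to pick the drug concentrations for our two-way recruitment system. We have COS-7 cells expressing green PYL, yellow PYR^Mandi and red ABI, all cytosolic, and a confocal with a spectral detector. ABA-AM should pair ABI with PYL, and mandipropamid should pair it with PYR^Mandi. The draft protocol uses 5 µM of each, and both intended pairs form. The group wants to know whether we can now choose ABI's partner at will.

Seeing the intended pairs answers only half of the question. PYR^Mandi was made from an ABA receptor, and although it is described as ABA-insensitive, I should expect 5 µM ABA-AM to make it bind ABI weakly. Having PYL there to compete will not prevent that. Mandipropamid should do nothing detectable to PYL, so ABA-AM is the dose I need to bring down.

First I will test both drugs against both receptors at 5 µM, then titrate ABA-AM downward. My main candidate is 200 nM, where unwanted binding should be below a tenth while PYL still recruits ABI within about ten minutes.

I will measure binding by raster spectral image correlation spectroscopy, keeping cells whose three intensities are within threefold of one another. For each pair I need R = max(Gij/Gi, Gij/Gj), with Gij the cross-correlation amplitude and Gi and Gj the autocorrelation amplitudes.

I must not dismiss a small R as background. I will fit a diffusion model to the cross-correlation, count sensible parameters as evidence of binding, and enter zero when noise prevents meaningful convergence. Each session also needs unlinked fluorophores and tandem fusions, so that I can calculate efficiency as (R − R_unlinked)/(R_tandem − R_unlinked).

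Then I can choose a dose with an acceptable leak and enough PYL binding. I should not raise ABA-AM just to match mandipropamid, since it may give only about half as much binding at the same submicromolar dose.

Finally, I will anchor the receptors to different organelles and measure ABI colocalization with each before and after treatment. The switching sequence will be 200 nM ABA-AM, 20 µM of the antagonist PANMe for release, and 200 nM mandipropamid.

These doses rest on limited evidence, so my own titration decides. Leftover ABA affinity in the mutated pocket is the likely cause, but that is untested.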